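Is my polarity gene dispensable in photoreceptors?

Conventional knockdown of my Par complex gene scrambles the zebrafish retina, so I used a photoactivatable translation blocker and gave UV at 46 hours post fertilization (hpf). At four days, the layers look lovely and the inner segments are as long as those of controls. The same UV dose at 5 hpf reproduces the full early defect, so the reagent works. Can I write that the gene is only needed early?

Not yet. Repeat it with UV at about 30 hpf. Photoreceptors begin differentiating near 52 hpf, so you allowed just six hours for the morpholino to bind and the existing protein to disappear. That can take nearly a day, and even 42 hpf is likely to be too late. Although 30 hpf falls before layering is complete, residual protein should largely protect it. The exact delay is poorly established, so check the layers and immunostain at 52 hpf. Normal inner segments only support your claim if the protein was gone by then.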